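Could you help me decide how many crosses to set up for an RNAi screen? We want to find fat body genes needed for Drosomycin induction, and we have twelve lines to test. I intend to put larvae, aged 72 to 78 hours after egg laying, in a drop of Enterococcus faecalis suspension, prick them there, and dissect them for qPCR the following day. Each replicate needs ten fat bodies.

What stands out is that the needle goes in while the larvae lie in an aqueous suspension. At this age, internal pressure regularly forces gut and fat body through a wound made in PBS, and you should expect the same here. Practice will not reliably prevent it, so change the medium before budgeting crosses.

Dip rinsed larvae briefly in the bacteria at OD600 10 in PBS, then move them into mineral oil and prick the side of abdominal segment 7 or 8. The coating still infects. Leave them in the oil on ice for ten minutes, then return them to food. Give sterile-wounded and unwounded controls the same oil and chilling, since injury itself activates immune genes.

There are no measured yields for this procedure, so rehearse it with your control cross. Find the fraction that reach the next day alive, with a melanized clot and no extruded tissue. Divide ten by that fraction to get the larvae needed per wounded replicate, and set up enough crosses to cover all replicates and controls.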